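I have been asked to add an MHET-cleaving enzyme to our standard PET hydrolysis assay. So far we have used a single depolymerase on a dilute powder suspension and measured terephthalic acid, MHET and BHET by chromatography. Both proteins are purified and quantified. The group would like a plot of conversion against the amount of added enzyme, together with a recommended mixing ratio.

The usual approach is to titrate at one endpoint, assuming that a little helps and only an excess hurts, but that overlooks how the curve changes with time. The free helper can obstruct depolymerization immediately, even when scarce. Its benefit has to wait until MHET would otherwise have reached inhibitory levels. I could see purer product but steadily falling conversion at 24 hours, then a hump at intermediate doses near 48.

I therefore owe the group four plots, for 12, 24, 36 and 48 hours. Each will cover zero, one, two, three and six helper molecules per six of depolymerase, whose loading stays fixed. To get conversion, I will add the moles of all three products, multiply by 192.2 g/mol and divide by the PET mass supplied. Terephthalic acid alone would flatter the helper. Any point below that hour's helper-free control marks net interference.

My recommendation will name a ratio and a harvest time together. Since experience elsewhere is mixed, I will check it with a second titration under our own conditions.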